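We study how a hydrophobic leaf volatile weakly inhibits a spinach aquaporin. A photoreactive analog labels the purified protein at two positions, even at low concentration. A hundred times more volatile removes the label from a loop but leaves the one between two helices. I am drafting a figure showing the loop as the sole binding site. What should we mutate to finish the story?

That figure could omit a real site. A weak parent may fail to displace a tighter probe, or may bind beside it, even at 100-fold excess. How often this happens is unknown.

Prioritize the loop, but mark the helical site unresolved. Titrate the probe, and repeat competition at the lowest measurable concentration. Advance the helical site if its labeling plateaus early and structural or functional evidence supports a pocket, even without protection. Dock both compounds, searching one or two helical turns from the adduct. Then mutate the pocket linings and measure baseline permeability and inhibition.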